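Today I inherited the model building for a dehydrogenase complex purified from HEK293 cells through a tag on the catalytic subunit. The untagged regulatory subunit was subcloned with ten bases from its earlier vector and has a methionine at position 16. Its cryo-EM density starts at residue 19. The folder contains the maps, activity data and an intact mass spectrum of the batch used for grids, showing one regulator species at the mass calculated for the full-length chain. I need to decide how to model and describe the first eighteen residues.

The step that counts is confirming that the unseen residues were in the imaged sample, and the mass spectrum does that. I would worry about an untagged subunit with leftover upstream bases and an early methionine if its length were unknown. A shortened form can then dominate, assemble normally and pass for a protein with a mobile end. Here, starting at methionine 16 would remove fifteen residues, roughly 1.7 kDa, which an intact mass measurement would readily reveal. This batch has a single species of full length, so those ten bases have done no apparent harm. I have no reason to reclone or make a deletion control for this model.

I will build as usual, beginning at residue 19 and going only as far as the density supports. The deposited sample sequence will include the whole chain, with residues 1–18 left unmodeled. In the text I will describe them as present but unresolved, probably because they are mobile, and cite the mass measurement. Then I can get on with refinement and validation.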